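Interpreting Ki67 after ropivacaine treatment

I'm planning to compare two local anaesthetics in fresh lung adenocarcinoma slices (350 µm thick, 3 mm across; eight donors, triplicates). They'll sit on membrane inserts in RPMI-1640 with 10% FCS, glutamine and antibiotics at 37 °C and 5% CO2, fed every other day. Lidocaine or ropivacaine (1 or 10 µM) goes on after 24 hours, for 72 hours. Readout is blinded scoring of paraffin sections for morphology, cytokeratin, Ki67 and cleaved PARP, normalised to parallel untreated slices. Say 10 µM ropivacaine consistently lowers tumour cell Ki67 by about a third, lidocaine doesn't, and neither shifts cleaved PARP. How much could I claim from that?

A tumour cell in these slices loses its blood supply, endures cutting, and recovers for a day before meeting the drug. Both anaesthetics should penetrate 350 µm within roughly minutes to hours, leaving ample time for a responding cell to leave the cycle and lose Ki67.

By fixation, that cell has spent four days in serum and an oxygen gradient, so its proliferation may differ from that in the patient. Untreated and lidocaine slices share this history, however. Drift could hardly produce a consistent one-third reduction with ropivacaine alone, provided the controls retain viable, cycling tumour.

A cell might also die early and lose its cleaved PARP signal before fixation. Killing enough cycling cells to explain the result would probably leave debris or depleted cytokeratin-positive areas, so preserved morphology would make this unlikely.

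Finally, the cell responds to unbound drug. Ropivacaine at 10 µM is about 2.7 µg/mL, resembling high total plasma levels during regional anaesthesia. Roughly 94% is bound in plasma, but much less in 10% FCS, so free exposure here is probably around tenfold higher. That limits extrapolation to systemic dosing without undermining the observation.

The supportable claim is that 10 µM ropivacaine for 72 hours lowers the Ki67-positive tumour fraction by about a third relative to matched cultured slices, without detectably increasing endpoint apoptosis, whereas equimolar lidocaine does not. This is consistent with a cytostatic effect ex vivo. It does not establish mechanism, clinical benefit, or inactivity of lidocaine at higher, equally anaesthetic concentrations.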